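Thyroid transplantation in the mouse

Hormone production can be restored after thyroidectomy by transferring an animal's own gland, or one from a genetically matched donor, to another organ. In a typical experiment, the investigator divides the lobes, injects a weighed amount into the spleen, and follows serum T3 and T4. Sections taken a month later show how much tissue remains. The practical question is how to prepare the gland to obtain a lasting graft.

The telling detail is the site, because the spleen reperfuses grafts in about two days. Central hypoxia is therefore probably less dangerous than the follicular damage inflicted by mincing to prevent it. Expect 0.2 mm fragments to fade away and 0.5–0.7 mm fragments to endure. Choose the largest safely injectable size, about 0.7 mm, and use a 20G needle, whose roughly 0.6 mm channel admits the pliable tissue. This guidance rests on sparse evidence, with mixed results between laboratories. Confirm it by comparing sizes at equal mass, and do not assume it suits other sites.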